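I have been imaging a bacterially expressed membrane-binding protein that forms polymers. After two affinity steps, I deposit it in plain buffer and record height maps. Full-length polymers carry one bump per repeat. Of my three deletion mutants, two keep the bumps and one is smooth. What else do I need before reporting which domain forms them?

You need a lipid analysis of all four preparations. The smooth mutant could have lost either the bump itself or a site holding bacterial lipid, which can follow protein through purification and repeat wherever its binding site does.

Make chloroform–methanol extracts, including a buffer blank. Run thin-layer chromatography against phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and any detergent you used, establishing recovery and detection limits with known amounts. Favor a domain if sensitive tests are negative and the bumps hold a fixed volume near 1.2 nm³ per kDa of that domain, allowing for tip broadening.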